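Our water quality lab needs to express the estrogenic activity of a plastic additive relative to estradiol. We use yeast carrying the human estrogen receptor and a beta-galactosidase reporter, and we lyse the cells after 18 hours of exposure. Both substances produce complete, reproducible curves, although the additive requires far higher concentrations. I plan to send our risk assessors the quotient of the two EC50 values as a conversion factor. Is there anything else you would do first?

I would repeat the full curves at a shorter and a longer exposure. Beta-galactosidase accumulates, and if one substance acts more slowly, its EC50 may continue dropping after the other's steadies. Your factor would then partly reflect the choice of 18 hours, which reproducibility cannot expose.

Try 8 and 24 hours under matched conditions, leaving room in the dilution series for a hundredfold movement. Make sure the short exposure resolves both plateaus.

Divide the additive's EC50 by estradiol's at each time. Then find each substance's shift, S = early EC50 / late EC50, and test whether log(S_estradiol / S_additive) departs from zero across independent runs. If it does, sample further times to look for a stable ratio. Also compare onset by measuring reporter mRNA over the first few hours, dosing each substance at its 18-hour EC80.

Send one factor for the tested window only if the shifts agree. Otherwise, give the assessors every factor with its exposure time, presenting none as definitive. Only these measurements can tell you whether the drift in your yeast is negligible or large.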